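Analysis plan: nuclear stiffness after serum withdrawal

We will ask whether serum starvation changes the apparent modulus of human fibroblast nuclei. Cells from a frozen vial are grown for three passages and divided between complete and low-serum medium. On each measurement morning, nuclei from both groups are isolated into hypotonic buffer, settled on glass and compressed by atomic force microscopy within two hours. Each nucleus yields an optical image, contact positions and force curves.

Fit each nucleus using its own dimensions exactly as measured. Take R as half the average of its long and short optical axes, and h as the difference between contact on the nucleus and on the neighbouring glass. Enter the contact radius √(R(2R − h)) into a two-plate model that accounts for adhesion.

Storage would complicate this comparison if some isolated nuclei had been kept at −80 °C in 70% glycerol. Such nuclei can remain markedly smaller after dilution, making fresh sizes and stiffness values unsuitable references. Here only the founding cells were frozen, and they have since grown for three passages. Every nucleus is measured on the morning of its isolation, so no storage correction or thawed control is needed.

We will therefore compare the two groups directly at the same indentation and frequency, treating independent cultures as the replicates. We will report the difference in modulus with its confidence interval, together with widths and heights. A plot of modulus against radius will show whether any change in stiffness accompanies a change in size.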